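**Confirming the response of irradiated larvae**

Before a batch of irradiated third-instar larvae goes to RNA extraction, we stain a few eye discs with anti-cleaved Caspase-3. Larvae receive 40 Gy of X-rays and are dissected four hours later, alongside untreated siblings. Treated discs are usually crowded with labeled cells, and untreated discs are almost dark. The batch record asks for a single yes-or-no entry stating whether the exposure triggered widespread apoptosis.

This antibody can mislead when a dark disc is used to argue that normal apoptosis is rare. The batch record concerns only strongly induced death, which it detects well, so use the routine stain.

1. Fix and stain treated and untreated discs in parallel, with anti-cleaved Caspase-3 at 1:500, so that handling cannot explain a difference.
2. Collect full confocal stacks at identical settings, because a single plane can miss dying cells.
3. Compare maximum projections using one threshold, so that both groups are judged alike.
4. Enter "yes" if treated discs consistently show extensive labeling far above their siblings. That contrast answers the question without a second marker.
5. Describe untreated discs as having few labeled cells, since their true level of death has not been measured.

If a later project needs that normal level, check anti-cleaved Dcp-1 on its own controls first. It may reveal additional death ahead of the furrow, though findings vary between labs and a blank result would not prove absence.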